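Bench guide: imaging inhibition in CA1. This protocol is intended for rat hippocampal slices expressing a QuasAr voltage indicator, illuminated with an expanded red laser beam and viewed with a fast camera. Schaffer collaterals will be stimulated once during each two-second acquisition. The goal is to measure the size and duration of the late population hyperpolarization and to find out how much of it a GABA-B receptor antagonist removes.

Measure this rig's baseline drift with matched unstimulated sweeps, and subtract it before quantifying inhibition.

1. Record two seconds with the stimulator disabled, using the experimental field and laser power. Archon1 in mouse cortical slices loses around 4–5% in three seconds on at least one rig without a laser. QuasAr may behave differently here, so check directly instead of trusting single-cell stability figures.
2. Enter the starting brightness, the counts lost and the percentage lost in the log. These show how the drift compares with your signal.
3. Subtract this sweep from the stimulated one and divide by starting brightness. Hyperpolarization dims QuasAr, so simply measuring from the prestimulus level would count any fading as inhibition.
4. Collect another stimulator-off sweep and analyze it as though it contained a response. Its residual estimates the correction error.
5. Repeat these steps in the antagonist, since the drift may have changed. A flat trace in the drug can still conceal a small, slow hyperpolarization.
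6. Compare the drug-sensitive component with the residuals. If it is much larger, adopt these settings for the series. If it is comparable or smaller, record the inhibitory potential with an electrode before attributing it to voltage.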